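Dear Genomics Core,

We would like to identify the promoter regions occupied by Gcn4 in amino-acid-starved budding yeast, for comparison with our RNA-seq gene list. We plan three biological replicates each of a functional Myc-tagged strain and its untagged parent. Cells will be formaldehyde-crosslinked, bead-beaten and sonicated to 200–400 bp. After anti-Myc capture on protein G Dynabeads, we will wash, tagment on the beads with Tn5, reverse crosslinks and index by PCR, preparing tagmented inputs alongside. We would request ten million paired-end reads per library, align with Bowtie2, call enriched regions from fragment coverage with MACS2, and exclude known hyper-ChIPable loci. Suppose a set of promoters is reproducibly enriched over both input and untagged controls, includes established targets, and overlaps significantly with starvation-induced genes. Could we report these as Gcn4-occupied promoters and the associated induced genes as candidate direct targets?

On-bead tagmentation was established largely with mammalian chromatin, so its use here depends on yeast supplying comparable soluble, crosslinked fragments. The cell wall is the obvious difference, and bead-beating deals with it. After sonication and capture, Tn5 needs only accessible DNA beside the bound protein, which fragments of 200 to 400 bp should provide. Gcn4 is short-lived in rich medium, but starvation increases its synthesis and stability, and the tagged protein is known to be functional.

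Tn5 prefers exposed DNA, and yeast promoters are commonly depleted of nucleosomes, so accessibility could masquerade as binding. Tagmented inputs capture much of this bias, while the untagged parent captures background arising from the antibody, beads and on-bead reaction. Requiring enrichment over both makes accessibility alone an unlikely explanation. Sequence preference would matter more for footprints inferred from insertion sites than for regions called from fragment coverage.

Highly transcribed yeast loci can appear enriched in unrelated immunoprecipitations, which is a particular concern when peaks are compared with induced genes. A standard exclusion list might miss loci activated only by starvation. However, the untagged parent under the same treatment should reveal much of that background, and the artifact tends to spread across transcribed regions. Reproducible promoter enrichment that includes established targets is much better explained by Gcn4 occupancy.

The compact genome raises a separate issue, since one peak may lie between divergent genes, and Gcn4 can also bind within coding regions. These features limit gene assignment and completeness, but the proposed claim is neither exhaustive nor proof of regulation. The word candidate allows for bound genes that are induced by another factor. Depth is ample, as ten million reads across roughly 12 megabases should support peak calling comfortably.

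The remaining risk concerns occasional individual assignments rather than the overall interpretation. With fairly high confidence, the work can go ahead as planned, and those results would support reporting Gcn4-occupied promoters and candidate direct targets.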